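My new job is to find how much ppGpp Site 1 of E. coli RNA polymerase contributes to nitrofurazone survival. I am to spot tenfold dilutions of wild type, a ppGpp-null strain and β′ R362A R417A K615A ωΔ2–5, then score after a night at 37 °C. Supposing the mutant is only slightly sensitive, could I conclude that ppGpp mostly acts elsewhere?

I would be counting a few substitutions as total loss. Small edits often leave some function, and that remainder can make the target seem dispensable. I remember that a plant protease substrate with its key glutamine replaced can still be cut, probably one residue over.

Here the edits, chosen from low-resolution structures, mainly remove phosphate contacts. Guanine recognition survives, so ppGpp probably still binds, and I would credit other targets with Site 1's work.

I will build β′ K615A I619A D622A Q623A, leaving ω alone. Losing base recognition brings sensitivity close to the null's. Before interpreting any mild result, I will titrate purified elongation complexes against 0.1 µM radiolabeled ppGpp. Wild type should give a Kd around 17 µM, and the pocket mutant should bind too weakly to fit.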